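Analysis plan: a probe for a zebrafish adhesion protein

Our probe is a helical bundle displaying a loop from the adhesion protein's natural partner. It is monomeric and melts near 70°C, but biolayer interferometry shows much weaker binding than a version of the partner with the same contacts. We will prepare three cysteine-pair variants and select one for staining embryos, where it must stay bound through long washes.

Weak binding with high thermal stability can arise when folded helices hold a loop in the wrong position. Linking their distant ends can strengthen binding more than tenfold, exceeding what nearby links achieve. We will therefore place one disulfide across the far ends of the loop-bearing helices, one near the junctions, and one between the loop and the remaining helix. None will be presumed neutral. Because precedent is too slight to predict the winner, each will be titrated around its own KD alongside the parent. Confirmed monomers will be ranked by affinity and off-rate.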